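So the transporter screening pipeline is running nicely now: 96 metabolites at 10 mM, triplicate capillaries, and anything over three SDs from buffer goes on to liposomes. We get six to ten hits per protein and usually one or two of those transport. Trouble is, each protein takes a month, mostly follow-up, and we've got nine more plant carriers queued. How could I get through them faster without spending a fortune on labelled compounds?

I'd stop using a labelled version of each hit, and test them unlabelled by exchange against one labelled substrate per carrier. Assuming these are mitochondrial-type exchangers, load liposomes with each candidate at 10 to 20 mM, remove the external compound, and measure uptake of the tracer. Uptake above that of unloaded liposomes shows that the candidate is transported, whereas external competition only shows binding.

To shorten the month, I'd work in this order:

- Line up the screens you already have, and demote compounds that similarly stabilise carriers with unrelated substrates. Glycine and alanine can add up to about 1°C nonspecifically at 10 mM, though a shift well above that of the other carriers still deserves follow-up.
- Spend a day retesting hits at about 0.1, 0.3, 1, 3 and 10 mM with pH-matched stocks. Three SDs can be a tiny shift with tight capillaries, and polyanions or chelators can stabilise nonspecifically at 10 mM. Nonspecific shifts can also grow with dose and be shared by similar compounds, so run a few solved carriers with unrelated substrates alongside yours at 10 and 50 mM, matching buffer, detergent and lipid.
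- Take forward the best three or four, favouring shifts selective for that carrier, saturable responses and agreement with characterised homologues. Keep the rest in reserve, because inhibitors often give the biggest shifts and real substrates can give small ones. First check that this ranking would have kept the substrates you've already found.
- Choose tracers from a small shared set, such as malate, phosphate, ATP and glutamate, guided by the hits and phylogeny. Confirm each by exchange against itself.
- Test all candidates from one reconstitution batch at one early and one late time point, with unloaded and protein-free controls. Save kinetics for the positives.
- Purify and screen the next carriers while the current one is in liposomes, and group those likely to share a tracer. Check that a frozen aliquot retains activity before stockpiling.

Where no affordable tracer fits, offer a pool of hits to liposomes, wash quickly and measure the contents by targeted LC-MS. Include a plausible internal counter-substrate, and retest singly, since one inhibitor can silence a pool. Enzyme-coupled assays are cheap for malate, ATP or glutamate efflux. Solid-supported membrane electrophysiology is faster still if you can borrow it, but misses electroneutral exchange.

Pilot this on a carrier you've solved. About two weeks each seems a reasonable target.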